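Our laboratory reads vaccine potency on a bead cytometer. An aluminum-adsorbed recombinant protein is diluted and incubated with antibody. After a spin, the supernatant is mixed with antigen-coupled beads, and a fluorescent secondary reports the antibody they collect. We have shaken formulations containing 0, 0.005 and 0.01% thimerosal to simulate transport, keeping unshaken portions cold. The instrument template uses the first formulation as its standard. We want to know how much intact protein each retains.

Fluorescence depends on how much antibody escapes the vaccine and how well the beads then capture it. Only the first should reflect shaking. Yet spinning removes adjuvant without removing thimerosal, which meets both antibody and bead-bound antigen. Each formulation j must therefore be allowed its own response:

F = bottom_j + (top_j − bottom_j)/(1 + (r × x/M_j)^slope_j).

Here x is nominal concentration, r is the intact fraction and M_j is the unshaken midpoint. A shaken sample reveals only M_j/r, so finding r requires a control with identical ingredients. The template instead assumes that all formulations share their parameters. If thimerosal dims the beads or changes the slope, that difference is forced into r and can mask damage.

It follows that you should run each cold portion beside its shaken partner, identically diluted. Fit the cold portion with r = 1, lock all four parameters, and fit r for the partner. Percent retained is 100r, excluding any immediate preservative damage common to both.

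This interference is known from coated plates, and its mechanism is unproven. Check it on beads by overlaying the three unshaken curves and testing antigen-free placebos.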